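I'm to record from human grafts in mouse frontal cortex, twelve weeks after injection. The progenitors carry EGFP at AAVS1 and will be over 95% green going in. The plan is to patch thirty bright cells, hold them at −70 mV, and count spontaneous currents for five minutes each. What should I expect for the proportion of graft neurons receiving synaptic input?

The coverage figure belongs to injection day, and I'd be using it three months later. A tool's reach can shift with time and cell type, and the cells outside it may be doing much of the work. I remember that mice stripped of nearly all blood neutrophils still degrade implanted gels, possibly because the few that keep arriving are enough, so the cells look dispensable.

My equivalent would be human neurons that no longer glow. If they're the better connected ones, my percentage will come out low, and I'll blame the graft. Human neurons develop slowly, so I expect modest input anyway, which would make an underestimate easy to believe.

EGFP can in fact be silenced as these progenitors turn into neurons, despite the safe harbor. Bright cells may therefore understate maturity and connectivity, though I have no good figure for how much. For each mouse, I'll identify human neurons by staining, blind to EGFP, and measure the fraction f whose native signal is bright enough to target. If a proportion v of visible neurons have input, the overall value lies between f × v and f × v + 1 − f, before sampling error. To narrow that range, I'll patch dark cells and confirm their identity afterward.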